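When is a microchannel ready to be judged? Channels cast in a water-softening polymer composite copy their mold well, then lose half or more of their depth during soaking and heat sealing. Only a section cut after sealing shows what remains. In general, passing an early test overstates success when a harsher one follows.

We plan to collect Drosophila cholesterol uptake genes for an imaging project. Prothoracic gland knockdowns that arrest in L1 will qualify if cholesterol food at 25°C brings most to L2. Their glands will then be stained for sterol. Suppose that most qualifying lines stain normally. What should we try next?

The selection rests on an early test too.

| Channel | Larva |
|---|---|
| Good cast shape | First molt |
| Surviving sealing | Developing further |
| Sealed depth | Furthest stage reached |

The collection may therefore overstate uptake defects. Cholesterol or 7-dehydrocholesterol can buy one molt even when many ecdysone enzymes are reduced, probably through residual activity, so L2 locates nothing.

Before changing stains, repeat the feeding with vehicle, both sterols, available late intermediates and ecdysone. Compare each precursor's day 5 L3 fraction with ecdysone's, and follow the cholesterol groups onward. Keep lines that develop normally on cholesterol. An abrupt improvement between compounds points instead to a limiting step between them, and a steady climb suggests a weakness throughout the pathway.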